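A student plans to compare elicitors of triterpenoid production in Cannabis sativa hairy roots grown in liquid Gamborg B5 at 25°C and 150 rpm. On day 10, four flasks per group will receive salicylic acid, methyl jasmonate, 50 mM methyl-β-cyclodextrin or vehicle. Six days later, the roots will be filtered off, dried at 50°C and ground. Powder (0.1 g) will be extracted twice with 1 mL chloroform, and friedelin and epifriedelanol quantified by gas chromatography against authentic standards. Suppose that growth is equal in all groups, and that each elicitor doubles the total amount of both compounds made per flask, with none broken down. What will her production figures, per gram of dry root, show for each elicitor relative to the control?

Salicylic acid and methyl jasmonate should each show about twice the control value, but cyclodextrin will probably show less, possibly even falling below the control.

Friedelin and epifriedelanol are almost insoluble in water, so in ordinary medium they stay in the roots, and tissue analysis captures the doubling. Methyl-β-cyclodextrin, however, draws sterol-like molecules out of membranes and holds them in solution. At 50 mM it is in large excess, with six days to act, and whatever it removes is discarded with the filtrate. If half were removed, doubled production would look like no effect. She should also extract the spent medium, checking recovery with spiked standards, and add both amounts before dividing by root dry mass.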